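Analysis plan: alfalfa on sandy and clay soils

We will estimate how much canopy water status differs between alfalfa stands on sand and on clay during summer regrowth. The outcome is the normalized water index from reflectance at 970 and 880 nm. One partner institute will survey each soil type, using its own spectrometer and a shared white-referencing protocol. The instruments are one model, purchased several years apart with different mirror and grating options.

Soil type coincides with optical configuration, which may bias the index despite white referencing. As that bias is not well characterized, both teams will first measure shared stands simultaneously, spanning the expected moisture range with matched viewing and processing settings.

The older instrument will define the scale. Newer readings will receive the mean older-minus-newer difference, or a Deming conversion if differences depend on index level. Independent stands will verify the adjustment, and its uncertainty will enter the soil contrast. Should joint measurements prove impossible, we will report soil and instrument effects as inseparable.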